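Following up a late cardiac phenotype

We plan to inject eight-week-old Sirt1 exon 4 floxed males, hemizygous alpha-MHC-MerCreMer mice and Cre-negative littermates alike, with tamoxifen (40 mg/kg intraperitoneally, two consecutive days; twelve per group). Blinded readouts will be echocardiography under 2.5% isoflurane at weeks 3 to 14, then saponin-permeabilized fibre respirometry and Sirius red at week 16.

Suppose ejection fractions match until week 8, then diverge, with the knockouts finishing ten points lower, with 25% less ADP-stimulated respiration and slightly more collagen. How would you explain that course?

Your groups differ in Cre as well as Sirt1. Giving everyone tamoxifen balances the drug's own effects, but only the knockouts experience nuclear MerCreMer, which can cause DNA damage, myocyte loss and fibrosis. That injury is dose dependent, however, and typically appears within days, then either resolves over a few weeks or leaves an early, persistent deficit. Your total of 80 mg/kg is fairly modest. To explain this result, Cre would have to leave ejection fraction intact from weeks 3 to 8, then take ten points off it long after the tamoxifen had cleared. A silent early injury that later decompensates is possible, and could contribute some collagen, but with so little fibrosis it is an unlikely main cause.

I also considered whether collagen dilutes respiration expressed per milligram of fibre. Roughly a quarter of the respiring tissue would have to be replaced, far beyond a slight increase in Sirius red. Likewise, 2.5% isoflurane depresses contractility, and that need not cancel exactly if the knockouts have less reserve. It could alter the size of the gap, but would not by itself create a late divergence accompanied by tissue changes.

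I would read this as a slowly developing, mild cardiomyopathy caused by cardiomyocyte Sirt1 loss. The protein should disappear early, but its effects on PGC-1alpha activity, mitochondrial renewal and oxidative stress defences take time to accumulate. Cardiac reserve plausibly maintains ejection fraction for about two months, after which function declines with modest fibrotic remodelling. Because respiration is measured only at week 16, describe the mitochondrial deficit as accompanying the decline, since you cannot yet say that it came first. A tamoxifen-treated Cre-only cohort would formally settle the remaining Cre question, but I would expect it to leave this interpretation standing.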